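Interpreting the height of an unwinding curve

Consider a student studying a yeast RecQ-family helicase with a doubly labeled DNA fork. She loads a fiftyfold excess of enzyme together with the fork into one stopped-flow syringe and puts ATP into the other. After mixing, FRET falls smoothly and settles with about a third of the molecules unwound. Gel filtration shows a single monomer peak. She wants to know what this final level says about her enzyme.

So far, it tells her the yield of one procedure. It is tempting to conclude that the strands reanneal or that the motor is feeble, but a plateau can also depend on which ligand the enzyme encounters first. With yeast Hrq1, prior exposure to ATP can roughly double it. A monomer peak offers no reassurance, because monomers respond too.

The student should set up two reactions. In the first, enzyme spends five minutes at 37 °C with DNA before ATP is added. In the second, it spends the same period with ATP and magnesium before DNA is added. Final concentrations must be equal, for example 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. She then compares total amplitudes and rates.

A higher second plateau, absent with an ATPase-dead mutant, shows that her original procedure understated the activity. Equal plateaus direct her toward reannealing, inactivation or depleted ATP. The mechanism is unsettled and the evidence rests on one helicase, so each new enzyme needs its own comparison.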